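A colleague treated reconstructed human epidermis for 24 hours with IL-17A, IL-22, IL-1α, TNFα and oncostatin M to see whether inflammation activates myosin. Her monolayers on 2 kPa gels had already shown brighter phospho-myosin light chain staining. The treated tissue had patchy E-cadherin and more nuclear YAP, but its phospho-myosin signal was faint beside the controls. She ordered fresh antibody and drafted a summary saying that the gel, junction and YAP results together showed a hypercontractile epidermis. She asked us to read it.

The faint staining may be the real result. This cocktail can lower myosin light chain phosphorylation in stratified tissue within a day while raising it in monolayers, even on soft gels. One unproven explanation is that inflammation enlarges the matrix adhesions monolayers pull on but weakens the junctions suprabasal cells need. Junction damage and nuclear YAP occur in both models, so neither rescues her conclusion.

She should stain control and treated sections together for phospho-Ser19 and phospho-Thr18/Ser19. Basal cytoplasmic signal for the former and continuous suprabasal outlines for the latter in controls would suggest the antibodies work. She should then subtract background, calculate treated/control intensity ratios for the whole epidermis and each layer, and inspect the outlines for breaks. IL-8 or CCL20 induction, alongside the usual rise in parallel monolayers, would confirm stimulation.

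Support for this reversal is still narrow, so she should repeat it in independent cultures. If it holds, her summary should report reduced myosin phosphorylation with disrupted junctions and increased nuclear YAP, leaving force as unmeasured.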